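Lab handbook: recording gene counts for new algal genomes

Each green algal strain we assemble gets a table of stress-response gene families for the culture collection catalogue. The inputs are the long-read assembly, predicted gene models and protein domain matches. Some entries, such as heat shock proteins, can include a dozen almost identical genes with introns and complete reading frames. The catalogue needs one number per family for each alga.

1. Align the flanks of near-identical genes, extending until similarity ends. They may share a repeated unit hundreds of kilobases long.
2. Search its consensus for viral polymerase and capsid genes. Integrated DNA viruses can carry host-like genes, introns included, which get annotated once per insertion.
3. Divide the unit's total nonoverlapping matched length in the assembly by its consensus length. A result near the gene count suggests that the unit explains the expansion.
4. Confirm each gene's position, because totals can agree by chance. Catalogue copies inside viral units separately from algal paralogs.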